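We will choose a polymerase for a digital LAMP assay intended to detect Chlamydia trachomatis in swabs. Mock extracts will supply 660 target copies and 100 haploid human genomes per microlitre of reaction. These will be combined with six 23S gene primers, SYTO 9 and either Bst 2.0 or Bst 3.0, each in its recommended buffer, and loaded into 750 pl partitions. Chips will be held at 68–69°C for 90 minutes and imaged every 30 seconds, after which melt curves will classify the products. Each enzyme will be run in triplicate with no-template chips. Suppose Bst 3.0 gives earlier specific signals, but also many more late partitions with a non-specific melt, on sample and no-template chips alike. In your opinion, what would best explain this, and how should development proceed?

The best explanation is that Bst 3.0, in its buffer, more readily amplifies primer-derived products as well as the target. Development should continue with Bst 3.0 if a time cutoff and melt classification cleanly separate the two populations. Otherwise, Bst 2.0 is the better choice.

The no-template chips are the deciding evidence. LAMP uses six primers, some long and highly concentrated, and occasional extension of dimers or hairpins can create self-amplifying products. Such rare initiation events fit the late, scattered positives. Contamination with target amplicon would instead give the specific melt.

Could the human DNA be responsible? It amounts to roughly 0.3 ng per microlitre, or 0.075 genome equivalents per partition, which is too light a load to expect appreciable inhibition. Both enzymes receive the same amount, and the late products appear just as readily without sample, so it does not explain the pattern.

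At 660 copies per microlitre, partitions average about 0.5 targets, so roughly 39% should be specifically positive if detection is fully efficient. Compare each enzyme against that figure, since earlier signals do not necessarily mean that more molecules are detected. Then choose a cutoff that captures the plateau of specific positives before most background appears, and count only partitions with the correct melt. Select the enzyme that recovers the most targets with the fewest misclassified no-template partitions, and establish its detection limit with a dilution series.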